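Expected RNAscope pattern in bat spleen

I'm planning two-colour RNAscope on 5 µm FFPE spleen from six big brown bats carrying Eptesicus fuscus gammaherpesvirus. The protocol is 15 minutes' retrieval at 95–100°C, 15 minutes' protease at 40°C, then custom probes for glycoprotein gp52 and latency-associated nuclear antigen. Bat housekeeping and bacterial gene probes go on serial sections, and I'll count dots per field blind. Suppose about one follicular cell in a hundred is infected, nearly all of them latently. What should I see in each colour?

RNAscope shows individual transcripts as dots, so each colour depends on how many cells express that gene and how strongly. Latency-associated nuclear antigen (LANA) is expressed in latently infected cells, usually at low copy number. A structural glycoprotein such as gp52 should be expressed mainly during lytic replication, when its transcripts can be abundant.

Could the custom probes bind bat material and make uninfected cells look positive? Amplification requires two probe halves to bind side by side, and several such pairs are normally needed for a visible dot. Chance matches are therefore very unlikely to produce signal. It would take a long stretch of closely similar host sequence, which probe design routinely screens out and which there is no particular reason to expect for these genes. General stickiness or tissue pigment would also appear on your bacterial probe section. Host binding should not change the expected pattern.

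Your retrieval and protease conditions are in the usual range, and the housekeeping probe will show whether the RNA survived. A 5 µm section contains only part of many lymphocytes, so some infected cells with few transcripts will show no dots. In a field of 1,000 follicular cells, roughly ten would be infected, and you might detect somewhat fewer.

In the LANA colour, you should see scattered single cells within follicles, up to about one in a hundred, typically with one to a few dots each over the nucleus or thin rim of cytoplasm. In the gp52 colour, most fields should be blank, and some bats may have no positive cells in the section. The rare lytic cell should stand out with many dots or merged clusters, often with LANA signal too. Record positive cells alongside dots, because one such cell can dominate a field's count. Overall, expect sparse follicular LANA signal with little or no gp52.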